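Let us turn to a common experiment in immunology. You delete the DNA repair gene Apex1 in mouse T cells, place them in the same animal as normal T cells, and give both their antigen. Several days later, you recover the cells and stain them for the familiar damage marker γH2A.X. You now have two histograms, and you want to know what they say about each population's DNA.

Expect the bright histogram to belong to the healthy cells. Rapid proliferation generates plenty of replication and repair signaling, and that is what this antibody sees. The mutants collect abasic sites, but those leave the backbone unbroken until something cuts it, and you have deleted the cutter. They also cycle poorly and undergo more apoptosis. Ranking damage by brightness would therefore mislead you. Sort both populations and count their lesions with an aldehyde-reactive probe. Not every lab sees this pattern, so test it yourselves, including naive and activated normal controls.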